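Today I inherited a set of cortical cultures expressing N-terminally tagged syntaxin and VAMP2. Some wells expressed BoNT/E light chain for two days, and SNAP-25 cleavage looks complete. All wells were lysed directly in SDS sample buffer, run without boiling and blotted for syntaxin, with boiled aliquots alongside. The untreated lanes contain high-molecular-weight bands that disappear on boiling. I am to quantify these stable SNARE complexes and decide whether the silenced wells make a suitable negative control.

Would anything survive silencing here? In lifetime images of boutons it would, because the two uncleaved SNAREs remain close enough for FRET, probably as binary complexes. These samples, however, were run in SDS. A loose syntaxin/VAMP2 pair falls apart in that detergent, so it cannot contribute to the heat-sensitive bands, which represent stable ternary complexes. The silenced wells are therefore a suitable negative control, and I expect their bands to be faint or absent. I will subtract lane background, normalise to total syntaxin in the boiled aliquots and compare the groups.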